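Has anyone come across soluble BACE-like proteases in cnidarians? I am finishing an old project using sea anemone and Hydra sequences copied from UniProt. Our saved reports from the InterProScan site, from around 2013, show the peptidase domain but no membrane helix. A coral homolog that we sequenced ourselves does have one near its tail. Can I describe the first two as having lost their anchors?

Not yet, because those two may never have been tested. The site could then skip transmembrane results for sequences identical to UniProt entries, apparently over licensing, while new sequences like your coral got a full calculation. Paste the originals straight into TMHMM and SignalP. Alternatively, force recalculation by conservatively changing one residue in a spare copy, avoiding the ends, hydrophobic segments and catalytic motifs. The evidence is anecdotal, so try a known UniProt membrane protein both ways too. Consider anchor loss only if complete sequences remain negative when the predictor has definitely run.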